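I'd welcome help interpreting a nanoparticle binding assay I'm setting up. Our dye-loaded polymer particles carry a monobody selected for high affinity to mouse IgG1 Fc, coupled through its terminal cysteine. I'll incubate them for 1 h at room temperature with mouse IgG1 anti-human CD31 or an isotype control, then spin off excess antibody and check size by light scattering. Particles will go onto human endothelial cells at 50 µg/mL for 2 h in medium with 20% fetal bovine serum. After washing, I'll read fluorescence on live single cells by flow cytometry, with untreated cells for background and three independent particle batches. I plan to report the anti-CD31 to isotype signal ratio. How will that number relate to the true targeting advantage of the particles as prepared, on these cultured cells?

I'll picture myself as an antibody on one of these particles. During the first hour, a monobody catches my Fc and leaves my binding arms free. The monobody is anchored through its cysteine, but I am held noncovalently, so once the spin removes free antibody I could let go. With high affinity and neighbouring monobodies ready to recapture me, I expect most of us to stay through resuspension and a short wait.

Next come two hours in 20% serum. Could something take my place? Albumin is abundant but has no reason to occupy an Fc-specific site. Fetal serum contains little immunoglobulin, roughly tens of micrograms per millilitre at this dilution, and it is bovine. To strip the particle, it would need to cross-react well with a binder selected for mouse IgG1, and I would have to dissociate quickly enough to make room. Most of us would need to go before targeting collapsed, because a particle carries many antibodies. That seems unlikely here, although serum rich in mouse IgG1 would be a different matter.

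At the cell, I meet plentiful CD31, and several of us bind together, holding the particle through washing or carrying it inside. Either way, its dye is counted. My isotype counterpart has had the same capture, spin and serum exposure, so that particle reports nonspecific sticking and uptake fairly. Any modest antibody loss along the way is also part of how these particles really perform in this medium.

I therefore expect the ratio to be a fair measure of the targeting advantage of the particles as prepared, under these conditions, with anti-CD31 clearly above isotype. I would subtract untreated-cell fluorescence from both signals before dividing, and report both values, since an isotype signal near background makes the exact fold change imprecise. The number describes total cell association at 50 µg/mL and 2 h, including both bound and internalised particles.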